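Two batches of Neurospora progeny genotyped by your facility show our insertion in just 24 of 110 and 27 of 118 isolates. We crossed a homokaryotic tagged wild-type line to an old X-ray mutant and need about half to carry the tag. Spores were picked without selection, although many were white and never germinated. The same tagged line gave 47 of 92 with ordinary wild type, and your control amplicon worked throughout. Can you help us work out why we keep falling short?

The likeliest explanation is that tagged spores are being lost through something inherited from the X-ray parent, most probably a chromosome rearrangement. Your batches agree at about 22%, while the 47 of 92 and the working control amplicon argue against a problem with the tagged line or the genotyping.

White spores are typical of the deficiencies that rearrangements produce. A simple reciprocal translocation would still leave half the survivors tagged, but an insertional one can reduce a linked tag to about a third. You are below even that, so I would suspect a more complex rearrangement or additional loss of slow germinators. A harmful interaction between the tag and a mutation in that parent could also contribute. A Spore killer element with your tag linked to the sensitive allele would fit the numbers too, although it is unusual in laboratory stocks.

The quickest test is to cross the mutant to untagged wild type of standard background, with a wild-type cross alongside, and score a few hundred shot spores. Around 90% or more black is normal, and many white spores would place the defect in the mutant independently of your tag. Then inspect about 50 asci. A mixture of 8:0, 6:2 and 4:4 black to white suggests an insertional translocation, while nearly all 4:4 suggests a killer. If this cross is clean, suspect an interaction with the tag and check whether tagged mutant progeny are the missing class.

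For the next round, ripen shot spores for at least a week, heat shock at 60 °C for 30 minutes, and keep the slow germlings. Allow about five isolates per tagged strain needed, or ten if it must also carry an unlinked mutation, or select for the tag if it has a resistance marker.

Your 51 positives may already include what you need. Backcross several tagged mutants to wild type and keep those giving mostly black spores, avoiding barren ones, which often carry duplications. If the mutation will not separate from the rearrangement, transform the tag directly into the mutant.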